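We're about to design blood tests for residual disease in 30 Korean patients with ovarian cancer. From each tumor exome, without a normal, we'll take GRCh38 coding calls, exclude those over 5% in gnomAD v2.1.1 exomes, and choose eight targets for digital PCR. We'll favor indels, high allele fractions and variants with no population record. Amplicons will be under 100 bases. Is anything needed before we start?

Look again at the preference for variants with no record. It rewards a lack of information as though it showed uniqueness. A collection can lack something because hardly anyone has it, or because its methods dropped it, and in the second case nearly everyone may have it.

That release lacks some very common alleles on GRCh38, including insertions, probably because of liftover and differences in calling and quality filtering. Inherited alleles also have high allele fractions, so your ranking will favor them. Such a target will be shed by healthy cells, and a cured patient would keep testing positive.

Revise the selection first, and stop awarding priority for absence. Updating to v4.0 exomes alone can remove around a quarter more coding variants, even at 5%. Annotate normalized calls with current East Asian frequencies from gnomAD exomes and genomes, add ExAC, 1000 Genomes and Korean panels, and reject a target that is common in any one of them. Label those without an entry as unknown. No database will exclude a patient's private inherited variants, so save the white cells from the first blood draw, and test every target against their DNA before interpreting the plasma.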